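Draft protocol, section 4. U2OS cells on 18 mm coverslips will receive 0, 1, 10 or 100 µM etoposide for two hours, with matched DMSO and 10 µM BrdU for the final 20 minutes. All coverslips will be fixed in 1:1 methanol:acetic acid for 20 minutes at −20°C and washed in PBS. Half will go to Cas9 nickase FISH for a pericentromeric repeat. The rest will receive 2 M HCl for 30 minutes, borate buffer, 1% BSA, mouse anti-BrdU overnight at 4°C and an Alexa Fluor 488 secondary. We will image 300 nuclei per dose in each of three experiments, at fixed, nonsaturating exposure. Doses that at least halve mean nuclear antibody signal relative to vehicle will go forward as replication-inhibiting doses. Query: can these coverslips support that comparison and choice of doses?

The fixative is the first thing to question, since it appears to have been chosen for the FISH. Methanol and acetic acid extract or denature many proteins, but BrdU is covalently built into DNA, which stays in the fixed nucleus. The antibody then needs single strands, and the 2 M HCl provides them, with borate neutralizing the acid beforehand. The nickase goes onto separate coverslips, so it cannot affect this staining.

Could etoposide change detection independently of synthesis? Its breaks and their resection can expose BrdU, which would matter in a stain without denaturation. Here the acid opens DNA at every dose, so that contribution should be small.

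An S phase cell will have spent 100 minutes with trapped topoisomerase II before it meets BrdU. By then, obstructed forks and checkpoint suppression of origins should be reducing incorporation, which is the effect you want to measure. Two hours is too brief for much cell cycle redistribution or, typically, much apoptotic detachment in U2OS, and matched DMSO covers the solvent.

Nuclei outside S phase lower the mean, but they do so in similar proportion at each dose, leaving the ratio meaningful. The mean cannot separate slower forks from fewer active origins, and your criterion does not require it to. Three experiments of 300 nuclei at fixed, nonsaturating exposure should resolve a halving, except for a dose right at the threshold.

That leaves finding the nuclei. A strongly inhibited cell may be almost invisible in the antibody channel, and the draft names no counterstain, so selecting by BrdU would risk understating inhibition.

Yes, I am confident these coverslips can support the comparison and the choice of doses. Proceed, outlining nuclei with an independent DNA counterstain, exposed to suit the weaker staining that follows acid treatment.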